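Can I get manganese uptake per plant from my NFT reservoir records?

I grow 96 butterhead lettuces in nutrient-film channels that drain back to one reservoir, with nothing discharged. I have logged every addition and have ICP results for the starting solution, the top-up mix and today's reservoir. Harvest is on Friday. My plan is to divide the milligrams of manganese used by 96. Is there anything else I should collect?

Collect plants. Your calculation gives only an upper bound, because anywhere from none to over half of the manganese leaving a closed system's solution can be absent from the crop. Nutrient-film budgets can close, but chelation, steady pH and balanced budgets for other nutrients don't guarantee yours will.

On Friday, split representative plants into young leaves, mature leaves and roots. Dry, weigh and analyze each part, then sum dry mass times concentration. Don't credit any shortfall to the roots. If you can't test tissue, report depletion as a maximum, without a fixed discount.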